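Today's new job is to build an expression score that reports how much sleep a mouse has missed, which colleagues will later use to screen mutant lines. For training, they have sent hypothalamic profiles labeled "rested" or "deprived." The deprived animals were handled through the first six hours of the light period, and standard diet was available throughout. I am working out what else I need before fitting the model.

The model will learn whatever separates the labels. If that includes an energy shortage, it could flag a mutant that merely eats poorly. This protocol can cost a mouse around 5% of its body mass despite free food. That may not happen everywhere, and feeding ranges from unchanged to more than doubled between labs, so I need local measurements.

My first request is therefore food consumed, minus spillage, plus each animal's weight change from its average at collection time on two baseline days.

Weight loss would mean that pair-fed samples cannot settle things, because staying awake costs energy too. I would ask for a new batch containing both original groups and mice fasted to a similar loss while free to sleep, with sleep recorded. All would be sampled at one circadian time before any refeeding.

Increased eating would call for matched rations or no food in either group, though it wouldn't prove that energy needs were met.

I'll build the score from genes separating deprivation from both controls, then check that held-out fasted mice that slept normally score as rested.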